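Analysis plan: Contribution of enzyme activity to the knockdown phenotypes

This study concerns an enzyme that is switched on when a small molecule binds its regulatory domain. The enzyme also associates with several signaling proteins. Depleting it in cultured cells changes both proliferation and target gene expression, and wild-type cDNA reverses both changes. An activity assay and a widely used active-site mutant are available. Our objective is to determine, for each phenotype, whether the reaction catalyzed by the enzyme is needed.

The conventional analysis compares wild type with the active-site mutant alone, which is biased toward finding that catalysis is required. A well-expressed mutant can fail because its shape or interactions have changed, and a second substitution in the same site may do likewise. Our inference will therefore rest chiefly on disabling the enzyme through different mechanisms.

The panel will contain the active-site mutant and regulatory-domain mutants that cannot bind the activator. We will prioritize single substitutions at direct activator contacts and avoid relying on motifs that may hold domains together. We will add a fragment that lacks the catalytic domain but retains the entire interaction domain. If activation proves inseparable from catalysis, domain deletions or selective inhibitors will replace the binding mutants.

We will deplete the endogenous transcript through its untranslated region and re-express the variants at matched levels, alongside wild-type and empty-vector controls. Each variant's stimulated activity will be measured in cells without endogenous activity and, where feasible, in the experimental cells.

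Activity will be tabulated against rescue separately for proliferation and gene expression, under these rules:

- If any verified inactive variant rescues, we will take that as evidence that catalysis is dispensable for that phenotype. Failing variants will not outvote it.
- If all mechanistically distinct inactive variants fail, we will describe a catalytic requirement as more plausible but unproven.
- If only one mutant can be evaluated and it fails, we will report no rescue and leave dependence unresolved.

A rescuing mutant with an intact active site will be examined for weak or substrate-selective activity that bulk assays could miss. Fragment rescue in knockout cells will serve as stronger confirmation. We will claim altered partner binding only after co-immunoprecipitation, and will disclose any conclusion that rests on one rescuer or on activity measured in another cell type.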